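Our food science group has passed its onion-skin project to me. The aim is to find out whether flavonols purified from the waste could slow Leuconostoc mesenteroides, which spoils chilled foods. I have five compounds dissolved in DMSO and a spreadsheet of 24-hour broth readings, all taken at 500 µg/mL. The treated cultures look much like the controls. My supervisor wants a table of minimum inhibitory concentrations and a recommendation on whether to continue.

I could type "MIC > 500" five times, but that would say the lower concentrations fail too, and nobody has tried them. Can I infer it? I don't think I safely can. Against Staphylococcus aureus, certain flavonols can inhibit within a narrow band, with growth back at double or quadruple the MIC. Support for that is limited and inconsistent between labs, and I don't know whether Leuconostoc behaves similarly. My own plates will have to tell me. For now, each row gets "no inhibition at 500 µg/mL after 24 hours; MIC not determined."

What this job mainly needs is the missing concentrations. I'll take every compound from 512 down to 8 µg/mL by halves and look at all seven wells. Tenfold steps could jump over a band only one or two dilutions wide. Testing only low doses would be a mistake too, since some compounds simply need a lot. I won't let one compound's range decide another's.

DMSO must be equal in all the test wells and solvent controls. I also need medium blanks, plus an uninoculated well for each compound at each dose, so that pigment or precipitate doesn't pass for bacteria. My spreadsheet will calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

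Each dose keeps its own value, with no averaging across the row and no forced sigmoid. About 50% at any dose earns a follow-up, whatever happens above it.

That follow-up will span 2–512 µg/mL, extended downward if 2 still inhibits. My table will give the lowest concentration that prevents growth on repeat testing and list any higher ones that grow. I'll rerun any such reversal with hourly OD600 readings for 24 hours, to rule out my pipetting and catch inhibition that wears off.

Only a compound that allows growth throughout its series gets "MIC > 512 µg/mL." The recommendation can wait until then.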